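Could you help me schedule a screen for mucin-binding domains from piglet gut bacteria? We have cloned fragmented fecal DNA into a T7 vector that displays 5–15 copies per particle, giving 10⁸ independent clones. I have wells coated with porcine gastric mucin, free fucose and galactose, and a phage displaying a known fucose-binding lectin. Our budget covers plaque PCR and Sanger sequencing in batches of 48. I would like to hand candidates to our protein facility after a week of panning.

Book time for eight rounds, even if that delays the handover. Net enrichment on glycan-coated wells can be only 10- to 15-fold per round. After the usual three, a clone starting at 10⁻⁸ would reach one in 30,000 at best, and your 48 plaques would almost certainly miss it.

1. Work out the rounds from n = log(target odds / starting odds) / log(E). Odds are f/(1−f) for clone fraction f, and E is enrichment per round, including amplification. Reaching 10% takes six or seven rounds, so eight gives a margin.

2. Calibrate E, because the estimate has a narrow basis. Dilute your lectin phage into insertless phage at 10⁻⁴, 10⁻⁶ and 10⁻⁸, follow it through the rounds by plaque PCR, and recalculate n.

3. Apply about 3 × 10¹¹ library phages, or 3,000 per clone. Bind overnight at 4°C in the first round and for two hours at 37°C afterward. Wash six times with Tween-containing buffer and three times without Tween.

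4. Switch between 3% BSA and 5% skim milk every two rounds to discourage blocker binders.

5. Elute for an hour at 37°C with competing sugar, starting with 100 mM fucose. Titer a small aliquot, amplify the rest, and archive every round.

6. Look for recurring insert sizes and confirm them by sequencing, since titer alone is a poor guide. The chance of seeing a clone in a batch is 1−(1−f)^48, so keep going if early batches show no repeats.

7. Have the facility purify the recurring domains for a multivalent assay, such as a glycan array, because affinities may be micromolar to millimolar. Some may not bind, and fucose elution does not establish fucose specificity.

You may finish with only a handful of sequences, mostly from abundant organisms. Further rounds will not recover clones that competitors outpace, although deep sequencing of the early archives could reveal more candidates.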